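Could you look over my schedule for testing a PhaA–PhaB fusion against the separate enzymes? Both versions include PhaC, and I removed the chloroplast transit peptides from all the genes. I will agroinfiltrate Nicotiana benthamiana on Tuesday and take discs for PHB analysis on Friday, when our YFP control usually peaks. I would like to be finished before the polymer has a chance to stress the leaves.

Removing the transit peptides puts your pathway in the cytosol, where PHB accumulates slowly. On Friday, both versions could read zero despite brilliant YFP. Mark the patches, re-infiltrate them and your pathway-free controls with fresh, identical mixtures on day 5, and take discs on day 13. Record stress at harvest instead of cutting the experiment short. Judge the fusion only once the separate enzymes give quantifiable PHB above the controls. This timing is workable but unoptimized, so keep both the second dose and the wait unless a pilot supports less.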